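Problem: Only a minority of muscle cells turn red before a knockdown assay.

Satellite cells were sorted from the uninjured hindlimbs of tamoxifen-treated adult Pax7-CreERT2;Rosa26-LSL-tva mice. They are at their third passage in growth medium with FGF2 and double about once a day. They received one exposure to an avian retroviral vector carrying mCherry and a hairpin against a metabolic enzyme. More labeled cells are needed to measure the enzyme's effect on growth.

Repeat the infection in the dish with fresh, concentrated stock. Keep the cultures subconfluent, confirm TVA expression, and treat targeting and scrambled wells alike. Wait two to three days, sort the mCherry+ cells, and verify knockdown before measuring growth.

RCAS favors dividing cells, which complicates delivery when the question concerns quiescent satellite cells inside a mouse. Injuring the muscle to help infection would spoil that experiment. Instead, three daily tail-vein doses of concentrated virus can reach enough TVA-expressing cells without injury. Three weeks on, labeled controls should be more than 95% Pax7+ and less than 5% MyoD+, and increases in MyoD and red fibers indicate lost quiescence. Success varies among labs, so anyone taking that route should first measure the labeled share of Pax7+ cells.

These cultures, however, double daily. Although they came from resting muscle, they have no quiescence left to protect and are already good targets for the vector. Ordinary optimization is appropriate, and widespread MyoD in control wells is normal.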